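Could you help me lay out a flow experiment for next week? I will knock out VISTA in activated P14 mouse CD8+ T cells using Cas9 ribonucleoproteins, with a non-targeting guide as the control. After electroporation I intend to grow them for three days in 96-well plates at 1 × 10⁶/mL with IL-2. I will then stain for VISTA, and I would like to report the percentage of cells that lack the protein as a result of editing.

Counting negative cells under that plan would credit your guide with protein loss that dilution causes by itself. Below roughly 3 × 10⁶/mL in 96-well plates, activated mouse CD8+ cells lose surface VISTA within 24 hours, so your control would resemble a knockout too. Dense cultures stay positive for at least 72 hours.

Confirm expression before electroporation, then recover both groups at 3 × 10⁶ live cells/mL. Try 200 µL per well. Count survivors, since electroporation kills some cells, and use fewer wells if numbers are short.

Save supernatant from the activation culture and mix some back in. It's possible that density works through conditioned or oxygen-depleted medium, in which case washing could reduce VISTA even in crowded wells. Restain controls the next day and a day after any feed. Monitor viability, and exchange only part of the medium if it yellows.

On day three, stain both groups with a viability dye and an isotype control. If non-targeted cells are negative, investigate the stain, activation and splitting history. If they are clearly positive, score the knockout against them at matched density.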